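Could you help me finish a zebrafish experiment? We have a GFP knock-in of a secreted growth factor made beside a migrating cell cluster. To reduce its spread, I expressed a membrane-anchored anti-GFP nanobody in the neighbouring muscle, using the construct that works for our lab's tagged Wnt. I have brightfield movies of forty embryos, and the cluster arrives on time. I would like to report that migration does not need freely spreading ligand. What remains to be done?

First, image GFP on that muscle with and without the nanobody. A trap that catches one ligand can miss another despite a compatible tag, so normal migration may mean nothing was removed.

If nothing accumulates, express the ligand's own receptor isoform there instead. Confirm capture, check the muscle for receptor side effects, and compare ligand in correctly positioned clusters with stage-matched controls, since distance affects uptake. Then score migration.

This works for worm EGL-17 but displaces only about half the target cells. Your ligand may behave differently, so measure its depletion directly.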